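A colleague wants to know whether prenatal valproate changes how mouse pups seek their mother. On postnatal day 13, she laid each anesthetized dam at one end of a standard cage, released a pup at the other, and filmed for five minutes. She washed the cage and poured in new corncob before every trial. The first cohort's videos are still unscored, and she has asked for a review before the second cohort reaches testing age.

The change that matters most is to put home odor into the floor. Using new corncob looks like good odor control, but it can leave most pups of this age frozen despite the dam's presence. If both groups freeze, a real deficit disappears. If valproate alters fear, unequal freezing could pass for altered attachment.

Score immobility in the existing videos, starting with the controls. If they mostly stay put, those latencies say little about seeking the mother.

For the next cohort, collect bedding from each litter's cage, matching the sampling spot and days since cage change. Blend 30 cc with 100 cc of clean corncob per trial and level it across the floor. Between pups, empty, wash and dry the cage, then refill it with that litter's blend. These amounts are only a starting point, so confirm beforehand that most untreated pups reach the dam.

Keep nonarrivals as censored observations, account for litter, and analyze the two cohorts separately because their floors differed.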